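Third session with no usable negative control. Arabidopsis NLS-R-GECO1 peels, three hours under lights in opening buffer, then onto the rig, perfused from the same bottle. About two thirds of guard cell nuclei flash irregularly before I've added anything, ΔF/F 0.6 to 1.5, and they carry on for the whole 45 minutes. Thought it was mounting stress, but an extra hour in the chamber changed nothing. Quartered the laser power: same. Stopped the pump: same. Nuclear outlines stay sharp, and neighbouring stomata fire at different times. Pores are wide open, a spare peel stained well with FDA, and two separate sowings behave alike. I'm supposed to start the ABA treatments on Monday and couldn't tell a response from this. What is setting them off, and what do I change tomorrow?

The likeliest trigger is the calcium in your opening buffer. Even 20 µM CaCl₂ can drive nuclear transients, despite 50 mM KCl.

Tomorrow, open stomata in full buffer, then perfuse sister peels with and without added CaCl₂ for 50 minutes, including a solvent switch. Those without should stay quiet. If not, check calcium carryover, then raise KCl to 50 mM (100 mM if already there) to depolarise the cells.

Take the mildest condition that quiets them, and check that 10 µM ABA still closes the pores, since both changes can blunt the response. Keep illumination and aeration constant, as low CO₂ also encourages firing.

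On Monday, record just five minutes of baseline without added calcium, then deliver ABA in that same buffer. Finish with 100 mM CaCl₂ for five minutes to confirm that silent nuclei have a working sensor.

If nothing quiets them, go ahead with a 30 minute baseline per cell and matched solvent controls. Analyse initially quiet and active cells separately, because ABA can also suppress existing transients.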